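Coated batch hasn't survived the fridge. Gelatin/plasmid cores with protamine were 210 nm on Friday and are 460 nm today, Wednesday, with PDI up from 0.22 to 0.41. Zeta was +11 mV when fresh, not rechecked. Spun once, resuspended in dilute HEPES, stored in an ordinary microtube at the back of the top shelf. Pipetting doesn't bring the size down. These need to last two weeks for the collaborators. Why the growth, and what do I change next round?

If the cores weren't stabilised before coating, most likely protamine is competing for the DNA and displacing gelatin. For type A gelatin cores mixed in water, assemble at 37 °C, then give them four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C before coating. This is thought to gel them so they resist protamine. It may not suit every formulation, so keep an uncycled control. Light EDC crosslinking is a fallback, but can bond DNA to gelatin.

They may also be aggregating because +11 mV gives little repulsion, and chilled gelatin then knits the touching particles together. The wash may have removed some protamine too. If stabilised cores still grow, try your current amount alongside two and four times as much, aiming for +20 to +25 mV after washing. Spin gently or dialyse, since pelleting seeds aggregates, and store dilute in low-binding tubes.

The next suspect is accidental freezing, which is common against the back wall. Leave a min/max thermometer there overnight and move your samples to a box in the middle.

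Before discarding this batch, recheck zeta and warm an aliquot to 37 °C for 15 minutes. A return towards 210 nm suggests cold gelatin association, while persistent large material suggests core disruption or, with a lower zeta, coating loss and aggregation.

Next round, split the batch between the fridge and freezing in 5 to 10% trehalose, snap frozen in single-use aliquots and kept at −80 °C. Measure on days 0, 3, 7 and 14, and confirm transfection at the end. Store some uncoated cores too, because if only those hold up, you can send them with protamine for your collaborators to coat on the day.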